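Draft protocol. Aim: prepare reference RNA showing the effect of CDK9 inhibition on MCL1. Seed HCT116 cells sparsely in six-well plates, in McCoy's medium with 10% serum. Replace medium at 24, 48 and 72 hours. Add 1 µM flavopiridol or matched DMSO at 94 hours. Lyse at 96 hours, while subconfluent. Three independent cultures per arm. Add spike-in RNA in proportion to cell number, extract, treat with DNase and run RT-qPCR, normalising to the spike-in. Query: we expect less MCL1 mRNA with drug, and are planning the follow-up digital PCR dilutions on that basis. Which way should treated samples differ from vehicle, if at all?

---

Flavopiridol inhibits CDK9 and prevents paused polymerase from entering productive elongation. MCL1 mRNA is short-lived, so two hours without new synthesis should lower it appreciably. The question is whether anything in these cultures would cancel that.

By dosing time, the cells have spent 22 hours consuming nutrients and releasing lactate and signalling factors into their medium. In a crowded well that could shift baseline MCL1 expression, but yours are subconfluent and fed daily, and both arms share the same history. Any brief serum response to the last feed should have subsided, and you are not feeding again with the drug. Could the cells or serum remove enough inhibitor to matter? One micromolar is comfortably above the concentration needed to suppress elongation in ordinary serum-containing culture, and a subconfluent monolayer is unlikely to clear that reservoir in two hours.

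Cells can also compensate for CDK9 inhibition by releasing P-TEFb from its inactive 7SK complex, allowing some transcripts to rebound. That is mainly a concern with partial inhibition, longer exposure or washout, and a short, continuous, high dose leaves little room for it.

Finally, normalisation could hide a fall if the reference fell too. Your external spike-in is tied to cell number and added before extraction, which avoids that problem, and two hours should be too short for substantial cell loss in HCT116.

I am confident that treated samples should contain less MCL1 mRNA per cell than vehicle, so go ahead as drafted. A fall of roughly twofold to fivefold is a reasonable planning estimate, though the size is less certain than the direction, and your RT-qPCR values will give you the final digital PCR dilutions.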